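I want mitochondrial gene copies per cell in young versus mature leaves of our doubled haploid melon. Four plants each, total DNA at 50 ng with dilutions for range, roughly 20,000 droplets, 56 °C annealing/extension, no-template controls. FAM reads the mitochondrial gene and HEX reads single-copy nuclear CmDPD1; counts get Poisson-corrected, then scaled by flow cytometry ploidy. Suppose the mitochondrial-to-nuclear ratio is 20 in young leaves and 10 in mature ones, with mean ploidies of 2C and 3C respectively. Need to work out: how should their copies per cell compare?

A leaf cell that matures may replicate its nuclear DNA without dividing, so its mitochondrial-to-nuclear ratio can fall even if it loses no mitochondrial DNA. A single-copy gene is present twice in a 2C nucleus, including in a doubled haploid, and four times in a 4C nucleus. A mean of 3C therefore corresponds to three reference copies per cell. Once the tissue is frozen or lysed, replication stops, and the assay counts the DNA already present. Whether CmDPD1 is expressed differently with age has no bearing on that count.

The reference could still mislead if it were replicated or detected unequally at the two ages. Erasing the difference calculated below would require mature leaves to overcount it by about a third relative to young leaves. That is unlikely for a single-copy locus in one homozygous genotype, since endoreduplication generally copies such genes along with the rest of the genome. A constant counting bias would alter both absolute values but preserve their comparison, and endpoint droplet counting tolerates modest differences in amplification efficiency.

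The molecules must also be dilute enough to leave some droplets empty. At roughly 0.5 pg per haploid melon genome, 50 ng contains about 100,000 nuclear copies and one to two million mitochondrial copies, which would saturate FAM. The planned dilutions deal with this: around 0.5 to 1 ng gives roughly 0.5 to 2 mitochondrial copies per droplet while retaining ample nuclear positives.

Using those in-range wells, young leaves have 20 × 2 = 40 copies per cell and mature leaves have 10 × 3 = 30. Mature leaves therefore carry about 25% fewer copies of this mitochondrial gene per average cell, with increased nuclear ploidy accounting for the remainder of the twofold drop in the raw ratio.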